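Comparing a mutant worm with wild type is meant to reveal what one gene does. The stock ceh-17 mutant sleeps about normally around moulting, so the gene seems dispensable. Outcross it, though, and a deficit appears. Something else in the stock conceals it.

In the mould Neurospora, crosses are used to measure how heavily duplicated DNA mutates during sex. A favourite wild partner barely does this, probably because one gene is faulty, and so drags the average down. Each stock brings more to the experiment than its label admits.

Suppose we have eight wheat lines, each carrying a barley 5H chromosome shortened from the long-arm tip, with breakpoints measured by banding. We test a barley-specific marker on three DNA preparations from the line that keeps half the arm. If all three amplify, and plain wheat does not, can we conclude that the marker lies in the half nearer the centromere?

We would be trusting one stock to contain just what its description says. Whenever we do that, its peculiarities get credited to whatever we are studying. Our shortened chromosome stands where the worm and the mould stood, and the property we might misjudge is position. If a speck of the tip has rejoined the broken end, its markers will amplify all three times, and we shall map them far too near the centromere.

For barley this is only a suspicion, but wheat's nominally terminal deletion 4AL-13 does carry such a piece, invisible by banding. Outcrossing is no dependable cure here, because the piece travels with the chromosome we need. So conclude nothing yet. Add at least two independent lines broken farther out, one just past halfway. Confirm their contents and order from marker patterns across the panel, since published measurements can mislead on both. Call your marker proximal only if those lines have it too. If they lack it, retest, and let them determine its position.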